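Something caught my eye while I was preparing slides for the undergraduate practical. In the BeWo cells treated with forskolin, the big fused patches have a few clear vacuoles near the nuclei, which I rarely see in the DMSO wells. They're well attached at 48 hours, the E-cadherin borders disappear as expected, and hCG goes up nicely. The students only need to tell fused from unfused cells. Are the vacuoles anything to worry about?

No, they're nothing to worry about. A few clear vacuoles are common in forskolin-treated BeWo syncytia, and your cells are well attached, losing their E-cadherin borders and making hCG, which is just what a healthy, differentiating culture should do. Forskolin and fusion bring large changes in secretion and membrane traffic, so it makes sense that you see them mainly in the fused patches. You can't tell exactly which compartment they are by appearance alone, but that doesn't matter for this practical.

I'd keep the protocol as it is and fix at 48 hours. Vacuoles would only concern me if they filled much of the cytoplasm and came with shrunken or fragmented nuclei, or with patches lifting off. If a later batch looks like that, fix it a little earlier and make sure it gets fresh medium with forskolin at 24 hours.

For the students, define a fused cell as three or more nuclei within one continuous E-cadherin outline, with no borders between them. That keeps dividing cells and the occasional binucleate from muddying the count. Have them look at the DMSO slide first to learn the normal honeycomb pattern, and mention that BeWo cells fuse a little on their own, so the odd small syncytium there is expected.

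The one likely confusion is that students may mistake a round vacuole for a nucleus in phase contrast, or use vacuoles as their sign of fusion. A labelled example image and a line in the handout should prevent both, something like: "Fused cells may contain clear vacuoles, which do not stain with DAPI. Identify fusion by the missing borders between nuclei." If you're preparing the slides well ahead, store them at 4 °C in the dark in antifade mountant, and keep a spare pair, since a class can bleach the best fields quickly.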